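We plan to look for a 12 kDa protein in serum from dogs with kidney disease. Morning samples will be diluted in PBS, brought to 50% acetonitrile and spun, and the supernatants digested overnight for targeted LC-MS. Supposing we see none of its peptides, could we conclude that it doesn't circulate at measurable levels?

You would be declaring something absent from a whole sample after searching one part. Separations can send the thing you want into the part nobody examines. Surveys of deer hides, for instance, can miss a parasitic worm whose nodules stay on the carcass at skinning.

Your unexamined part is the pellet, so the negative could be false. In serum depletion, added salt brings small proteins down at lower acetonitrile percentages, whereas plain water with 60% removes abundant proteins and spares small targets. The reason is unknown, and for your canine protein this is only a suspicion.

Try one volume of serum, one of water and three of acetonitrile, without urea. Before interpreting any negative, spike intact target into serum and immunoblot both supernatant and pellet to see where it goes.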